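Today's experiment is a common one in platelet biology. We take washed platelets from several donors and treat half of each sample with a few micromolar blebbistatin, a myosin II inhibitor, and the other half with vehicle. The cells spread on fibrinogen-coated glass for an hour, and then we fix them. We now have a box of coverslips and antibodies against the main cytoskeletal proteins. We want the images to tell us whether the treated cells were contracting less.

Most people would start by outlining the cells and measuring area, circularity and adhesion length. They would find almost nothing, because a platelet apparently needs little myosin activity to build a normal-looking cytoskeleton. Force can fall by half while shape holds. What loosens is the molecular packing inside bundles and adhesions, so we measure that by super-resolution.

First, stain actin with phalloidin and image it by STED with pixels of about 20 nm. Draw profiles perpendicular to the bundles, subtract background, and divide integrated intensity by the full width at half maximum. Expect this ratio to fall.

Second, co-stain myosin IIA for STED, segment its clusters with one threshold, and take the median cluster intensity per cell. Expect dimmer clusters.

Third, on separate coverslips, image vinculin by STORM with Alexa Fluor 647. Select regions inside adhesions and run DBSCAN, starting with a 17 nm radius and a minimum of 15 points. Record clusters per adhesion area, cluster area, localisations per cluster, and density, which is localisations divided by cluster area. Expect larger, sparser clusters.

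Fourth, keep adhesion length, actin alignment and spread area as controls that should barely move.

Now, brightness and counts also depend on your handling. Stain and image each donor's conditions together, with identical settings and blinking correction. Check the DBSCAN parameters against localisation precision and background in controls, lock them, and confirm that nearby values agree. Choose regions blind in roughly 20 to 50 cells per condition, average within cells, and compare paired donor summaries.

The evidence for these directions is limited, so run a pilot to learn the effect size and donor variability. Remember that localisations are not molecule counts and that packing reports force only indirectly. Confirm the weakening on micropost arrays.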